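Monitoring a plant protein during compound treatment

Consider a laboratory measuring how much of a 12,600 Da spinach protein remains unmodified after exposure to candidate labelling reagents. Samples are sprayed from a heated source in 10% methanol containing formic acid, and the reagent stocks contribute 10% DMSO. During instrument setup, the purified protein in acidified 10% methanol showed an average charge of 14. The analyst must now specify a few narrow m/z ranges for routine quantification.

Charge states should be selected at the DMSO concentration of the samples. Low volatility does not guarantee supercharging. At about 5–15%, DMSO can reduce the charge of a small protein that acid has already unfolded. Intensity then moves into lower charge states, and ranges chosen during setup may sit on the fading edge of the envelope.

For 10–15% DMSO, first multiply the DMSO-free average by 0.85–0.9. Here this gives 11.9–12.6. The relation m/z = M/z + 1.007, with M the average mass, places 12+ at 1051.0 and 13+ at 970.2.

Next, infuse the protein in the complete sample solvent under the final source conditions and acquire the entire envelope. Select the adjacent states whose intensities add to the most, confirming that they contain the tallest peak and that a shift of one charge in either direction gains nothing. Flush the line and repeat the DMSO-free measurement to detect carryover.

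This measurement matters because the evidence is limited and inconsistent between laboratories. The multiplier should not be extended to native buffers, unheated nanospray, much larger proteins or DMSO above 15%.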